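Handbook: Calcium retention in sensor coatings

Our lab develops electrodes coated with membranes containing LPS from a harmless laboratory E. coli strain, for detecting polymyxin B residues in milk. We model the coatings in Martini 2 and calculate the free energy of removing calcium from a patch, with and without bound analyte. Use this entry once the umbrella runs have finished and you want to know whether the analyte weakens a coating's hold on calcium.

Establish that the patch remains mobile before comparing curves. In Martini 2, calcium withdrawal can freeze LPS sugars, ions and nearby water. Colistin lowers the depletion needed, potentially flipping its apparent effect, and polymyxin B may do likewise. Support comes from a narrow set of conditions, so examine each coating and force field afresh.

1. Define ξ = N/(πr²), counting calcium with a smooth switch in a cylinder that crosses the membrane. A radius near 1.2 nm accommodates a small peptide cluster. Record phosphates too, because they often follow the ions out.

2. Map every window. Average the lateral densities of calcium, LPS core and headgroup water separately, always over the same duration, normally the last microsecond. Immobile beads show as distinct points. Trust water most, because even unfrozen LPS is sluggish. Never skip this step, since frozen runs can appear converged and reproducible.

3. Calculate RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate position x in those frames. Graph the mean against ξ per loading to put a number on mobility.

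4. Assign each loading an onset where the maps sharpen and RMSF declines. Use the unbiased, analyte-free coating as the reference, because both bias and peptide can reduce motion. Inspect early and late blocks to learn when motion stops.

5. Now construct the profiles and label frozen stretches, so nobody reads them as tight binding. Fit F = k(ξ − ξ₀)² + c close to each minimum. The preferred density is ξ₀, and a smaller k means calcium leaves more easily.

6. Draw conclusions only where all loadings are mobile, so that like states are compared. This is prudent but unvalidated. If no shared range exists, or stiffness climbs with freezing, record the effects as inseparable.

7. Repeat the diagnostics atomistically, with and without analyte, to check the trend's direction. Freezing is only suspected to be artificial, since polymyxins order LPS in experiments too.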